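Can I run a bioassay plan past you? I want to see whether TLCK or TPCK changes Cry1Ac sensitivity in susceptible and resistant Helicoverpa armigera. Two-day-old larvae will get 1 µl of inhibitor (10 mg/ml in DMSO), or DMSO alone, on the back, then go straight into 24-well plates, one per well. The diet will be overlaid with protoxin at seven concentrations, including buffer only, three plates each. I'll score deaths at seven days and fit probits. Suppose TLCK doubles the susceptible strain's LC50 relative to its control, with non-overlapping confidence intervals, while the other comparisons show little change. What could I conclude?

Cry1Ac protoxin has to be trimmed by gut proteases to give the active toxin. TLCK inhibits trypsin-like enzymes and TPCK chymotrypsin-like ones, so if either slows a step that limits activation, you should need more protoxin to kill the larvae, and the LC50 will rise.

I do pause at the DMSO, because a microlitre is a lot for a two-day-old larva and might stress it or shift its sensitivity. Could that create your difference, though? It would have to affect the TLCK group differently from its control, and both get the same volume, at the same age, with the same handling. The TPCK group gets it too and shows little change. Your buffer-only wells also measure any deaths from the application itself, which the probit fit can allow for. So the solvent might move the absolute LC50s, but it doesn't explain a doubling against the matched control.

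I'd conclude that TLCK makes the susceptible strain about half as sensitive to Cry1Ac protoxin, with the separated confidence intervals supporting a real shift. That fits a role for trypsin-like proteases in activating it. TPCK's lack of effect gives no evidence for a comparable chymotrypsin contribution at this dose. The resistant strain's small response would fit trypsin-dependent activation being already reduced, or another step limiting toxicity there, so its resistance mechanism remains open. Report each result as an LC50 ratio against that strain's DMSO control, with its confidence interval.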